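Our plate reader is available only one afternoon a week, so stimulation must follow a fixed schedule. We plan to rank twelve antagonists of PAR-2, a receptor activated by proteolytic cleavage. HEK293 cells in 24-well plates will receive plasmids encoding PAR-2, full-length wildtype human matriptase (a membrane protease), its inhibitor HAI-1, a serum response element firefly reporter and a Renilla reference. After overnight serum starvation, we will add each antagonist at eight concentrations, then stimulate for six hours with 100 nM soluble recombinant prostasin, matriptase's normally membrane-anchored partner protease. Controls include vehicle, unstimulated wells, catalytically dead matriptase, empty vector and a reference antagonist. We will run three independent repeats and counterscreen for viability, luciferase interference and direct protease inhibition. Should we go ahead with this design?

Wildtype matriptase can activate itself, so it could cleave PAR-2 during expression and overnight starvation, well before your antagonists arrive. That would raise the reporter baseline and desensitize the receptor, leaving little response to block. However, you are coexpressing HAI-1, which restrains that activity and helps matriptase reach the cell surface. Comparing unstimulated wells with the catalytically dead control will also reveal any remaining background.

The opposite possibility is that HAI-1 soaks up the added prostasin, which it also inhibits. At 100 nM, an illustrative half milliliter contains about thirty trillion prostasin molecules. Even a few hundred thousand cells carrying a million inhibitor molecules each would supply only about one percent of that number, so depletion is unlikely. Prostasin also does not need its membrane anchor to promote matriptase activation, so the soluble form is a reasonable stimulus.

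Once PAR-2 is cleaved, its activating ligand stays tethered to it, and six hours of stimulation could make competitive antagonists look weaker than they would in a brief peptide assay. But all twelve are added beforehand and face the same challenge, and eight concentrations let you compare both potency and maximal inhibition. Six hours also suits luciferase accumulation, so your fixed schedule gives a meaningful ranking against protease-driven signaling.

Finally, a compound could lower the light output without touching the receptor, by inhibiting either protease, harming the cells or interfering with luciferase. Your counterscreens address each of those routes. Renilla accounts for differences in transfection and cell recovery, while the reference antagonist shows what true receptor blockade looks like and helps you compare repeats run in different weeks.

The design looks sound to me, and you should go ahead with it as planned. I am fairly confident that it will provide a usable response window and a fair ranking of the twelve compounds in this system, with the plausible sources of a misleading result already covered by the components and controls you have included.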